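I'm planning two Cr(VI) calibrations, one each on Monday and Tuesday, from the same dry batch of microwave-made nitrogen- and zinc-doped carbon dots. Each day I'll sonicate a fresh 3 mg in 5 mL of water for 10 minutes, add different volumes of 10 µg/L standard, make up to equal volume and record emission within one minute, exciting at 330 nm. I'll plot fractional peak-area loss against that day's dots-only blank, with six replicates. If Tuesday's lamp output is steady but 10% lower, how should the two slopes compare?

Your plotted quantity is (F0 − F)/F0, with both areas measured on the same day. A steady 10% drop in lamp output multiplies both by 0.9, so it cancels. A fixed detector background would not cancel exactly, but it would have to be a substantial part of the blank signal to matter, which is unlikely with fluorescent dots at this loading.

Quenching could still be developing at one minute. To separate the slopes, though, your reading delay would have to differ systematically between days while the signal was still changing quickly. With the same routine, you sample the same stage of the response on both days, and small timing differences mostly add scatter.

The fresh dispersion also differs, and the blank corrects its brightness without necessarily correcting the chromium-to-dot ratio. However, weighing 3 mg on an analytical balance should vary by only a few percent, roughly, and you are using the same dry batch and sonication.

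You should expect the two slopes to agree within preparation and measurement error, with a Tuesday-to-Monday ratio of about 1. Tuesday's raw peak areas will be about 10% lower and marginally noisier, but the fractional-loss slope needs no lamp correction.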